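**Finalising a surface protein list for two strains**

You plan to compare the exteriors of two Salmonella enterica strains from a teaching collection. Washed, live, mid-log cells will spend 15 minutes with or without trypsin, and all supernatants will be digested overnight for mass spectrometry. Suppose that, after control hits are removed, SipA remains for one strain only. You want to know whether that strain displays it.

Compare known secreted proteins between treated and control samples, separately for each strain, before removing anything. In live Salmonella enterica, brief trypsin treatment recovers FlgM and, in some strains, Sip proteins that go undetected in digested controls. The pattern varies by strain and its cause is unresolved, so surviving subtraction does not demonstrate display.

Use the control normally for secreted proteins recovered similarly in both samples. Where both lack them, confirm secretion before concluding anything. Report trypsin-only SipA as showing protease-dependent recovery, and require independent evidence, such as antibody staining of intact cells, before calling it displayed.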